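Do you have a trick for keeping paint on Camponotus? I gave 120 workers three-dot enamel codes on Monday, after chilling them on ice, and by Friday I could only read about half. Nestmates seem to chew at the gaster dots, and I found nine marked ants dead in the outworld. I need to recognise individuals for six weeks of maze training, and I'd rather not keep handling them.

Keep the paint off the gaster, use tiny dots on the thorax, and let them harden before nestmates can reach them. Most likely your enamel was still soft when the ants went home, and it grips waxy cuticle poorly anyway. Nine deaths in 120 is more than I'd accept, and I'd suspect paint in joints or spiracles first, then wet or prolonged chilling, then attacks on ants smelling of solvent.

1. Hold each worker in a slit sponge or under mesh. If you must chill her, use a dry tube on ice just until she stops moving, and let any condensation clear, since paint won't stick to damp cuticle.
2. Apply well-stirred enamel, or paint from an oil-based marker, with a fine pin. Put two dots on the pronotum and one just behind, avoiding the neck and the sides.
3. Choose codes that survive losing a dot. With six colours, two dots identify 36 ants per colony, and the third can be a check: number the colours 0 to 5, add the first two and use the remainder after dividing by six.
4. Keep ants separate until touch dry, then in a ventilated box with sugar water for two hours or so before returning them.
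5. Mark only workers that come to the maze feeder, since many of the others will never forage. Photograph each, check codes during trials, and repair only when a dot goes. Expect a few repairs over six weeks.

Try this for a week on ten chilled and ten unchilled ants, and look at the corpses if you kept them. Paint across joints implicates application, deaths mainly after chilling implicate the ice, and biting on reintroduction calls for longer airing.

If the thorax dots also disappear, fix tiny printed numbers to the pronotum with a speck of gel superglue. Tagging takes longer, but Camponotus are usually big enough, and it is your best chance of handling each ant only once.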